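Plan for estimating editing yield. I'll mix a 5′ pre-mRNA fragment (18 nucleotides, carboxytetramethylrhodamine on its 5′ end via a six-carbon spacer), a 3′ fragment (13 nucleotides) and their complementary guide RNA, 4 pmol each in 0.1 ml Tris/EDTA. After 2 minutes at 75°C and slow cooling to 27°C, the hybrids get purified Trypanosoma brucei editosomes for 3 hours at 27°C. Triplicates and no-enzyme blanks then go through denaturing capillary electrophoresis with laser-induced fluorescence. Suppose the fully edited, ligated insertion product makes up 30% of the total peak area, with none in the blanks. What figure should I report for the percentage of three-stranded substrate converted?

Reading yield from a product's share of the signal comes from end-labelled RNA on gels. It assumes that each molecule carries one equally detectable label, and that nearly all the labelled strand is assembled into substrate. Your material meets the first condition well. Input, intermediates and product each carry one dye beside the same 5′ sequence, and denaturation largely removes differences in brightness caused by structure.

Assembly deserves more thought, because a bulky, hydrophobic dye could disturb short helices and leave labelled RNA unavailable for editing. For the true conversion to be 40%, a quarter of that RNA would have to be outside complete hybrids. Here, however, the dye sits on a flexible spacer at the outer end of an 18-nucleotide arm, far from the editing site. Terminal dyes usually shift melting temperatures by only a few degrees, often upwards. The weaker, 13-nucleotide arm is unlabelled, and at 40 nM both arms should be well paired at 27°C in the usual magnesium-containing editing buffer.

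I would report about 30% conversion to fully edited, ligated product, with the spread of your triplicates. Define it as product area divided by the area of all labelled RNA peaks, including intermediates. No correction for the dye is warranted.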